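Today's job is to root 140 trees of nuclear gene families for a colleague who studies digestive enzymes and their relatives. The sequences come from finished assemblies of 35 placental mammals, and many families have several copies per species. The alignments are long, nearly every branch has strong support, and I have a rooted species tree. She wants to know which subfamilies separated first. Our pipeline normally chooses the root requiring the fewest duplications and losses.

These are mammalian nuclear genes, so horizontal transfer is negligible. That settles my one hesitation. In bacterial families, where reconciliation must also account for transfers, I would raise the loss/duplication/transfer costs from 1/2/3 to 1/2/5. With heavy transfer, which drags roots toward the tips, or with shaky trees, I would use minimal ancestor deviation instead. Here there are no transfers to price, and the topologies look sound. I will run the pipeline as usual, scoring each branch as a candidate root, keeping the one with the fewest duplications and losses, and reporting any ties.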